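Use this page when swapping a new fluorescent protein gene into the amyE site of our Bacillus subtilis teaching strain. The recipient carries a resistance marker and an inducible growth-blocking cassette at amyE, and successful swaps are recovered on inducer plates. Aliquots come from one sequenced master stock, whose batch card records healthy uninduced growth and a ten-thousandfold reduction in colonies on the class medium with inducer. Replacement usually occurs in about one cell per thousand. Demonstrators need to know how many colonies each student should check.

Have each student check three colonies by the standard procedure. Cassette variants need comparing when the host or insertion site changes, or the allele is uncertain, because a small repressor difference can then wipe out selection. This swap uses the sequenced stock, site, and medium described on the batch card, so its figure holds.

1. Thaw a fresh aliquot and grow it without inducer, which avoids enriching resistant mutants.

2. Transform one portion with the new gene and another with no DNA, so that background growth is visible.

3. Let the cells recover, then plate both on inducer. Expect roughly ten times more colonies with DNA.

4. Pick three colonies. With replacement frequency f = 0.001 and fold reduction R = 10,000, the correct fraction is p = f/(f + 1/R), or about 0.9. A 95% chance of a hit takes ln(0.05)/ln(1 − p) picks, which rounds up to two, leaving one spare.

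5. Confirm antibiotic sensitivity and sequence the insert, because occasional survivors retain the cassette.

6. Check any unexpected phenotype by complementation, since secondary mutations can occur in any transformation.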